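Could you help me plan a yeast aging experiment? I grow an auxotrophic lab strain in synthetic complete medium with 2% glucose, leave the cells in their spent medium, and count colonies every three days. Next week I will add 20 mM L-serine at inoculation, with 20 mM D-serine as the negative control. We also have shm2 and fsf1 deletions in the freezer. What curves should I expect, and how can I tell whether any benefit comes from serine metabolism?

Expect the L-serine cultures to live longest, with D-serine falling between them and untreated cells. D-serine tends to be inactive at 5 mM but extends lifespan at 10–30 mM, so using it as your only baseline would understate the L-serine benefit. The first two steps matter most.

1. Add untreated flasks, and run both isomers at 5, 10, 20 and 30 mM in at least triplicate. Expect the D benefit to level off from about 10 mM while the L benefit keeps growing.

2. Calculate mean lifespans and three differences at each dose, with confidence intervals. L minus untreated is the total benefit, D minus untreated tests whether your control is inert, and L minus D is the stereospecific advantage.

3. Check whether D-serine supports a serine biosynthesis mutant in serine dropout medium. Expect no growth even at 30 mM. That shows only that it cannot replace the nutrient, leaving degradation and other activities open.

4. Measure pH and acetic acid separately. At 10 mM, L-serine can limit acidification without lowering acetic acid, and D-serine can prolong survival without shifting pH.

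5. Test your deletions at a dose where only L-serine works, probably 5 mM, and then at each higher dose. Both should block the low-dose benefit, but fsf1 cells can still respond strongly at 30 mM, so a high dose alone could hide the dependence. Compare each mutant with its own untreated culture, since it may already live longer, and confirm that glucose restriction still extends its lifespan.

6. Include an osmolarity-matched control to assess osmotic effects. The mechanism of D-serine is unknown and might be shared by high-dose L-serine.

These expectations rest on one strain in one medium, so let your own dose series establish the threshold and survival times. Repeat it if you change the medium, buffer it or transfer cells to water.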